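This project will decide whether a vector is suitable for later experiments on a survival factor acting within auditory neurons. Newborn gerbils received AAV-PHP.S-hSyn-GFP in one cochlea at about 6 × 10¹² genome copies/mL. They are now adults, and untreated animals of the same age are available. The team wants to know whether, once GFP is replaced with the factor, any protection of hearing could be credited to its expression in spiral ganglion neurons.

**Rationale.** That attribution requires knowing which cells express the transgene. The hSyn promoter does not restrict this vector to spiral ganglion neurons (SGNs), and most inner hair cells (IHCs) may be positive. Thin mid-modiolar sections contain too few IHCs to establish specificity, so the cutting plane is the essential choice.

**Procedure.**

1. Both cochleae will receive one hour of fixation in 3.7% formaldehyde and seven days of decalcification in 0.12 M EDTA.
2. Vibratome sections will be cut at 220 µm perpendicular to the modiolus (0.02 mm/s, 0.6 mm amplitude). For each turn, we will retain one showing the IHC row with its SGNs.
3. Blocking will last two hours in 16% goat serum with 0.6% Triton.
4. Sections will spend 72 hours at 4°C in chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, SGNs) and rabbit anti-calretinin (1:500, IHCs and some SGNs).
5. After 48 hours in secondaries, they will be cleared and mounted in FOCM.
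6. We will collect 30 µm confocal stacks at 40×, stepping 1 µm for SGNs and 3 µm for IHCs.
7. Total and positive cells will be counted per ganglion volume or per 100 µm of IHC row. Positive IHCs must exceed mean non-neural background plus two standard deviations.

**Outcomes.** Because injection can kill cells and make percentages misleading, each cell type gets three measures, with untreated animals as controls:

- Survival is total density divided by control density.
- Transduction among survivors is positive density divided by total density.
- Yield is positive density divided by control density.

**Decision.** If IHCs are labelled, protection with this vector cannot be credited to neuronal expression alone. Our expectation rests on limited gerbil evidence at one titre, so any replacement dose or capsid will be checked in the same way. Excluding outer hair cells and glia would require further markers.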